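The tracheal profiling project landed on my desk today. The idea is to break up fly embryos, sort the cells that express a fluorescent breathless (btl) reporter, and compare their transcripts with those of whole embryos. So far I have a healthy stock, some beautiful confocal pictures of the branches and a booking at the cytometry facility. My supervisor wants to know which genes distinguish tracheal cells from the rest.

A rushed gene list would credit the trachea with transcripts from amnioserosa, lateral ectoderm and endoderm. The btl enhancer is active in all of them, as well as in the familiar midline, so adding a midline control would not rescue me. Our pictures look specific because we frame the branches and ignore the rest, which a cytometer cannot do.

First I need to turn up the gain and image right through embryos of this exact stock at every stage I will collect, writing down each tissue that glows. Then I will spend the booking on a pilot with loose, medium and tight gates. For each, I want qPCR ratios against whole embryos for trachealess, markers of the other glowing tissues, and twist for unlabelled mesoderm.

Lingering twist would point to carryover and a tighter gate. Amnioserosa markers keeping pace with trachealess would point to the label itself. Since I expect the latter, I will start looking now for another enhancer, or a pair that coincides only in trachea, and put it through the same checks.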